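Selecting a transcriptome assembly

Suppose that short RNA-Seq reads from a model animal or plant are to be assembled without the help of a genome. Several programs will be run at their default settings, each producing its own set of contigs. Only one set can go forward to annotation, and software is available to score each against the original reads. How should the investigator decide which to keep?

Assemblers reconstruct transcripts from overlapping reads and resolve ambiguities differently. Some report many versions of a transcript, while others report fewer, often in pieces.

The two standard read-based scores judge these outcomes differently. RSEM-EVAL favors complete assemblies even when heavily duplicated, whereas TransRate favors lean ones even when fragmented. In model animals and plants, they rank assemblers almost oppositely on average, so the choice of score largely determines the winner.

Results differ between laboratories, and the scores sometimes agree. Therefore rank your own candidates under both, using identical reads and one minimum contig length, such as 200 bases. If either leader ranks low under the other score, the conflict affects your data.

Next, measure redundancy through duplicated BUSCOs (conserved genes expected in single copy) and TransRate's fraction of uncovered bases. Separately, count genes covered almost entirely by one contig, because pooling contigs hides fragmentation. Given a good annotated genome, rnaQUAST supplies this count and identifies false joins. Report both scores, and select on full-length recovery and redundancy.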